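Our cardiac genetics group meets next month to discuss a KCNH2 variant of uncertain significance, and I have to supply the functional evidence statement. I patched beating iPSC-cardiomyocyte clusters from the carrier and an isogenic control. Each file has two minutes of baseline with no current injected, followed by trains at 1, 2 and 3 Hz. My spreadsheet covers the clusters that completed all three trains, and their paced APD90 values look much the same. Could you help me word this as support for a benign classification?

Hold the statement until you have analysed the baselines and restored the excluded clusters. Your spreadsheet could look this way even if the variant prolongs the action potential.

The baselines matter most. Faster hERG deactivation can let the membrane creep to a more positive voltage before each natural beat, probably changing which channels are available. A stimulus fires the cell before that gap opens. Separately, requiring capture at 3 Hz favours short action potentials and may have removed your most affected clusters.

1. Reopen every technically sound file. Write down spontaneous and 1 Hz APD90 as your two endpoints, use a threshold of 0.025 for each, and disclose that this plan followed your first analysis.
2. Count captured clusters by genotype and rate. Include everything that followed 1 Hz in that comparison, using beats after APD settled, usually about a minute in.
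3. Average at least ten consecutive steady beats per condition for APD20, APD50, APD90, cycle length, amplitude and peak upstroke velocity.
4. Measure voltage immediately before each upstroke or stimulus, as well as at its most negative point. Look for carrier beats that start higher, rise more slowly and have longer APD20, with starting voltages converging during pacing.
5. If carrier APD is longer only at baseline, check the beating rate. An equal or faster rhythm makes rate an unlikely explanation. With a slower one, compare overlapping cycle lengths, and trust no correction formula until it fits your paced data.
6. Follow up any difference with hERG deactivation measurements, even if current density is normal. Add slower pacing in new recordings where possible.

If prolongation survives these checks, report it with the conditions under which it appears, and do not offer the assay as benign evidence. If both modes show little difference, report that with confidence intervals. This masking has little evidence behind it so far and its typical size is unknown, so let your own traces decide. One cell pair cannot settle the classification either way.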